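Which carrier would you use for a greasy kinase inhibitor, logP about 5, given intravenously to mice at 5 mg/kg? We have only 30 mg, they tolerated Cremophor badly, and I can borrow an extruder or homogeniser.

I'd use fluid PEGylated liposomes, since the extruder lets you test them with very little compound. A 25 g mouse needs 0.125 mg, so 0.5 to 1 mg/mL covers your dose at 10 to 5 mL/kg.

Dry 0.5 mg of drug with 15 mg of egg PC or POPC containing 5 mol% DSPE-PEG2000. Avoid substituting saturated DSPC or HSPC, whose tightly packed bilayers hold some greasy drugs very poorly. Leave out cholesterol initially, as it tends to reduce loading. Hydrate in 0.5 mL of buffered saline, extrude 11 to 21 times through 100 nm at room temperature, and sterile filter. Assay the filtrate by HPLC, because unincorporated drug stays on the membranes. Check size and look for crystals after 24 hours. If recovery is poor, double the lipid.

A nanoemulsion is the better fallback if the compound dissolves in medium-chain triglycerides at 10 mg/mL or more, which logP alone doesn't guarantee. Use 10% oil, 1.2% egg lecithin and 2.25% glycerol, homogenised at high pressure to below 200 nm, but check the machine's dead volume first. If it is a weak base, 20% sulfobutylether cyclodextrin near pH 4 is also worth a milligram.

Expect these carriers to release the drug quickly in blood. Prepare doses fresh, inject slowly, and try the vehicle and then the loaded formulation in two or three mice before committing the rest.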